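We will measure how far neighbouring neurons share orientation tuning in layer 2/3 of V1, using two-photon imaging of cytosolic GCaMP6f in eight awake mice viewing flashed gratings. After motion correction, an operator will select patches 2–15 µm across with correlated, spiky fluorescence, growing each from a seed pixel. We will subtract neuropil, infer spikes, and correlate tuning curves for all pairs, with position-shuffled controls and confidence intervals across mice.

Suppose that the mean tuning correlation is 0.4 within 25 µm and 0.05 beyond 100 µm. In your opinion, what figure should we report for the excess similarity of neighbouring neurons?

The subtraction gives 0.35, but its meaning depends on whether each patch is a different neuron. A neuron filled with cytosolic GCaMP6f responds to its preferred grating by firing, and the spikes propagate back into its proximal dendrites. The soma and those dendrites then brighten together, with the same tuning, often appearing as separate islands in the imaging plane.

Somata are roughly 10–15 µm across, so a rule accepting correlated, spiky patches down to 2 µm will admit dendritic segments. Nothing described merges them with their parent cell. Such self-pairs will concentrate at short distances, exactly where clustering is being measured. Neuropil subtraction does not remove a bright dendrite's own signal, position shuffling makes the duplicates look significant, and the bias will recur in every mouse.

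The effect could be large. As a rough illustration, if self-pairs correlate at 0.8 and distinct cells at 0.05, self-pairs making up just under half of the close pairs would explain the entire result. Even one fifth would inflate a true excess of 0.25 to 0.35. Those fractions are plausible because few separate somata fit within 25 µm of one another.

No figure for neighbouring neurons should be reported yet. The 0.35 describes patches and probably overstates the neuronal excess by an amount these numbers cannot reveal. The analysis should be repeated on anatomically identifiable somata, merging patches with near-identical event trains, including during spontaneous activity. The recalculated near-minus-far difference is the figure to report, ideally confirmed with a nuclear marker or soma-targeted indicator.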